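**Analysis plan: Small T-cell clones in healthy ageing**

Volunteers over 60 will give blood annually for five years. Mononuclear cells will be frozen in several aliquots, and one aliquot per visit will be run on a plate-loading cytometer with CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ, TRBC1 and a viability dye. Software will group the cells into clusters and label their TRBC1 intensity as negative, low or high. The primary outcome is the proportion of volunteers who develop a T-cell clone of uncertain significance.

Counting every TRBC1-low cluster as a clone is the natural first analysis, but it would inflate incidence, because single-isoform staining commonly produces such clusters artefactually. We will therefore code them as indeterminate. A reserve aliquot will be stained for TRBC1 and TRBC2 together, and αβ populations will be gated without using either channel. With at least 200 events, a TRBC2:TRBC1 ratio below 0.18 or above 5.7 will define restriction, subject to verification on our controls. Clusters that cannot be retested will be tabulated separately and counted as neither clonal nor polytypic.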